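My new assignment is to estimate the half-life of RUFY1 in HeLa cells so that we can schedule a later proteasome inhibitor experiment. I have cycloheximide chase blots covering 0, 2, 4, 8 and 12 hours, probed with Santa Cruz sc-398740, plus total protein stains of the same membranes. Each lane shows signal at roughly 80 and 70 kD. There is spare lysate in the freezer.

A band forms wherever the antibody finds something to bind, and unrelated proteins can migrate at the same size as a real isoform. RUFY1 has forms near 80 and 70 kD, yet with sc-398740 in HeLa, only the upper band responds to knockdown. I must treat the lower one as non-specific.

That choice matters more than the details of my fit. If the unrelated protein is stable and makes up a fraction f of the starting sum, the apparent fraction remaining is (1 − f) × true fraction + f. At f = 0.5, the summed curve would only approach one half even as RUFY1 disappeared. I could mistake a short-lived protein for a stable one.

My plan is as follows.

1. I will run control lysate beside a knockdown targeting all isoforms, using our antibody lot. The band assignment rests on little evidence and deserves this check.
2. I will choose exposures in the linear range and rerun samples for longer if the bands merge.
3. I will outline the 80 kD band alone, keeping the 70 kD band out of the background region too. The same boxes should give a much lower value in the knockdown lane. Otherwise, I will suspect poor depletion or stray signal.
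4. With bands displayed bright on dark, I will compute S = area × (band mean − background mean).
5. I will divide S by the lane's total protein signal, then by the normalized time-zero value on that blot.
6. I will fit the natural logarithm of this fraction against time. If it is linear with slope −k, the half-life is ln(2)/k. If little decays, I will report only that it exceeds 12 hours.

The result goes into our schedule as the half-life of long-isoform RUFY1. These blots cannot tell me how quickly the short isoform turns over.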